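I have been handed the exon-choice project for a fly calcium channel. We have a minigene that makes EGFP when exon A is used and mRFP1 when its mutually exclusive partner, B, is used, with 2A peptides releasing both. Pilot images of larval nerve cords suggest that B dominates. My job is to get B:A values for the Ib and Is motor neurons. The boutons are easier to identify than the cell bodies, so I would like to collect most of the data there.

Can boutons stand in for cell bodies? Splicing is nuclear and the fluorophores diffuse, but that doesn't guarantee one ratio per neuron. I should expect B to stay dominant and look more dominant in terminals. The evidence covers just one gene, and skippable exons may not shift, so I will use two-sided tests and borrow no conversion factor.

First, I need a second construct with the colors exchanged. Its upstream fluorophore must have no stop codons when read out of frame. EGFP and mRFP1 both work there, but TagRFP-T doesn't.

Next, I will image somata and terminals of identified neurons in both lines, holding settings fixed, subtracting background and avoiding mRFP1 aggregates. Ib versus Is comparisons must stay within a compartment.

Brightness isn't molecule count, so each compartment gets its own calibration. R1 is red/green when B is red, and R2 is green/red when B is green. The molar B:A reporter ratio is sqrt(R1 × R2). Red's relative detection efficiency is sqrt(R1/R2), which should agree across cell types. Scatter of roughly a fifth is a realistic aim in terminals.

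Then I will calculate D = log2[(B/A in terminals)/(B/A in somata)] for each construct, with larvae as replicates. A shift tied to the exon keeps its sign after the swap, while a color artifact reverses it. Averaging the two D values gives the color-independent shift, and halving their difference gives the color effect.

Light from neighboring somata or a wrong background in the dim channel could fool both constructs, so I will also try sparser expression and several background estimates.

Finally, I must limit my claims. The shift's cause is unknown, and soluble fluorophores don't locate channel isoforms. They also accumulate over time, so native proportions or localization will need endogenous RNA measurements or isoform-specific tags.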